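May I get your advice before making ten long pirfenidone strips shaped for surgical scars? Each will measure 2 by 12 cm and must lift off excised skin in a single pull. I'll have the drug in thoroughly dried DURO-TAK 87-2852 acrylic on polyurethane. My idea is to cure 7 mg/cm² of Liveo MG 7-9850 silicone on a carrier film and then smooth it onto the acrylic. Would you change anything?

Cure the silicone directly on the dried acrylic. Transferred as a finished film, MG 7-9850 parts from this pirfenidone matrix during peeling and stays behind.

Mix its two components 1:1, degas, and knife-coat the cool matrix within 30 minutes. Increase the amount to 15–20 mg/cm², then heat at 80 °C for 20 minutes. The increase is essential, because anything up to 10 mg/cm² still separates under those conditions. Try an offcut on a glove, and cut your ten strips once it lifts cleanly.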